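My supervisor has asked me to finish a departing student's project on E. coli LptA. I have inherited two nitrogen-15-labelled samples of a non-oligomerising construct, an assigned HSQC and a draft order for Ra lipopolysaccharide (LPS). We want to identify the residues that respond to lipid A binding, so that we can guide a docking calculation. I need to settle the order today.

I will switch the order to smooth LPS. Ra contains the right lipid, but rough LPS disperses badly and could give me a false negative even in detergent. I want the O-antigen for its solubility. Starting at 0.1 mg/mL, I will aim for roughly 0.8 mg/mL, expecting modest, unsaturated shifts. At each addition I will check intensities against the free protein, since domains can disappear around 0.2–0.5 mg/mL, probably through micelle binding. Commercial serotypes are unproven here, so my second sample stays in reserve.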